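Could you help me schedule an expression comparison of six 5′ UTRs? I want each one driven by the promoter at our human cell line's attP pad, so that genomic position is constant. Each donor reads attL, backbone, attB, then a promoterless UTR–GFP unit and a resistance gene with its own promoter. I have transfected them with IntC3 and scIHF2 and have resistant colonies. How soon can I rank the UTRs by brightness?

Genotype before ranking. With your donors, IntC3 will probably choose attL over attB and insert everything, producing promoter, attP, backbone, attB, cargo, attL. Backbone would then separate the promoter from your UTRs, making brightness misleading.

This week, draw that attL-opened map and test promoter-to-backbone and cargo-to-downstream-pad junctions. Screen for attB insertion and backbone-free circles as well, since the preference is little tested across loci, and sequence the products. If attL entry dominates, delete attL from all six donors, repeat the integration and compare verified attB clones.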